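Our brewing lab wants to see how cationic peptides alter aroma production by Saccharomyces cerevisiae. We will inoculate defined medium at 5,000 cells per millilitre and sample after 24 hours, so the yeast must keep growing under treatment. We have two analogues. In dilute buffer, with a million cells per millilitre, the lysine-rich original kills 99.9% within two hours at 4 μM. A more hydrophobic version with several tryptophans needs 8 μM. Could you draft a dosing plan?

Plan on two separate doses, and be prepared for the hydrophobic version to need less than its buffer figure. Raising both tenfold to compensate for the medium's salts could stop its cultures completely. If it tolerates salt, your 200-fold lower cell density, longer exposure and gentler endpoint may make up for its modest loss of activity. The original could lose so much activity that it becomes the weaker peptide.

First, repeat the killing assay in phosphate-buffered saline. Retained killing indicates tolerance more reliably than hydrophobicity or aromatic content, and the buffer figures cannot indicate it at all. If you have circular dichroism available, increasing helicity with added salt is supporting evidence.

Second, run a pilot in your own medium at 5,000 cells per millilitre for 24 hours. Use twofold dilutions from about 0.4 to 100 μM and measure XTT reduction, checking that untreated yeast gives a clear signal. Find each peptide's IC90, where metabolic activity falls by 90%.

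Third, dose at one quarter to one half of each IC90, moving down the curve if you need more biomass.

If you cannot pilot, try the hydrophobic version at 2 to 4 μM, which is one quarter to one half of its buffer value. Try the original at 32 to 60 μM, which is 8 to 15 times its value. These factors come from very limited Candida albicans evidence, and the connection with composition is only a correlation. For your yeast and medium they are just guesses.

Finally, incubate a dilution plate with the real cultures. Before analysing aroma, verify substantial growth that falls short of the untreated control, and use a dye such as propidium iodide to confirm that most membranes are intact.

Titrate again before moving to brewery pitching densities or biofilms, because these doses will not carry over.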